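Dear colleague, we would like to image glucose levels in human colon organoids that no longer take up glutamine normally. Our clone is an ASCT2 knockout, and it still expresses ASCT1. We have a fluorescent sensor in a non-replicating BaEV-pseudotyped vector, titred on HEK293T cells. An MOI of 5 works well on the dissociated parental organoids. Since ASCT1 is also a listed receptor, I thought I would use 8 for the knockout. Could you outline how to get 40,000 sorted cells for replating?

I would move the sensor into a VSV-G vector. You only need delivery, and that envelope does not depend on ASCT2. Both your titre and your success with parental organoids mainly reflect ASCT2. Human ASCT1 is such a poor entry route for BaEV that the effective titre may fall about a thousandfold, which raising the MOI from 5 to 8 cannot repair. Spinoculation typically recovers less than tenfold.

If you have to use the existing stock, proceed this way.

1. Dissociate the actual knockout clone and try MOIs of 2, 8 and 20. Include parental cells and, as a background control, cells lacking both transporters. Handle them all identically, since spinning can raise the background too.
2. Acquire enough events to see about 100 positives. At one positive per thousand cells, that means 100,000 events per sample.
3. Subtract the background fraction to get f, and calculate relative efficiency as r = −ln(1 − f)/MOI. You can estimate intermediate doses from f = 1 − exp(−r × MOI), but do not extrapolate beyond the doses you tried.
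4. Work out the sorter input as 40,000/(f × recovery). Supposing f is 0.004 and you recover half, you would need 20 million dissociated cells, along with vector for all of them.
5. If you cannot grow or transduce that many, change envelope, or sort a small number and regrow organoids from them. Confirm afterwards that they still lack ASCT2 and have their original ASCT1 level. Rare positives may be unusual cells, including any contaminating parental ones.

Evidence for the size of this drop is narrow and comes from engineered cell lines. Your organoids may differ, so let the pilot set the scale before you commit your cultures.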